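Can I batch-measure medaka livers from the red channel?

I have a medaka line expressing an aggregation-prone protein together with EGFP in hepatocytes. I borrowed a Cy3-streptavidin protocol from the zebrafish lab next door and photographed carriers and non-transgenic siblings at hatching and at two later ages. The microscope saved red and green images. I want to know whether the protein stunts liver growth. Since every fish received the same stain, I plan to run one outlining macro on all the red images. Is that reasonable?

Best answer: Overlay the colors first and look for green liver with no red signal. Streptavidin binds the tissue's own biotin, so identical processing does not ensure identical labeling. In zebrafish, hepatocyte UHRF1 overexpression abolishes staining between days 5 and 7 although the liver remains. If your protein does something similar, the macro will invent shrinkage in carriers alone.

That precedent is a single zebrafish model, so verify that streptavidin outlines normal medaka liver. Good staining in siblings from the same batch also argues against a bad preparation.

If red covers every liver completely at every age, use it. If carriers lose it, find an age when they show both signals and outline each liver separately in each color, leaving out gut and yolk. Average ln(green area / red area) across fish and exponentiate. This ratio's confidence interval should lie close to one compared with the stunting you hope to detect, and individual ratios should not trend with size.

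Then use green for all carriers and red for all siblings, state that choice, and confirm some older outlines anatomically. If the colors disagree, use histology.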